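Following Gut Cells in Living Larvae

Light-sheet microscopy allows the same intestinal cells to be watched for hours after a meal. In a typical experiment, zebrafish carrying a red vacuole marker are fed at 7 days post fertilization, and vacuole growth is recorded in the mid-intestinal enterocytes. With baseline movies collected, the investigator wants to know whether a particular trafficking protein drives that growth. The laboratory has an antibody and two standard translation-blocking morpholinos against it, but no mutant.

For these cells, the morpholino can simply be added to the water. Egg injection is unsuitable because its effect has mostly faded within a week. Gavage and carriers are unnecessary because the specialized mid-intestinal enterocytes take in gut contents by pinocytosis. Despite the expectation of endosomal trapping, enough unmodified oligo reaches its target to be useful.

1. Prepare 20 µM morpholino in fish water (20 nmol per millilitre), and a matched control bath for siblings.
2. Immerse larvae on day 6 for 24 hours. Stable proteins need about 48 hours of exposure.
3. Feed and image with oligo still present, including in the mounting medium.
4. Analyse only the pinocytic segment. Locate it in spare larvae with a fluorescein-tagged oligo.
5. Measure the target protein there by immunostaining, since whole-larva extracts dilute the change.
6. Confirm the phenotype with the second oligo and a concentration series that includes 20 µM.

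Expect partial depletion, and do not assume any in the anterior intestine or other organs. Experience covers few genes, and neither other ages nor persistence after washout has been established.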